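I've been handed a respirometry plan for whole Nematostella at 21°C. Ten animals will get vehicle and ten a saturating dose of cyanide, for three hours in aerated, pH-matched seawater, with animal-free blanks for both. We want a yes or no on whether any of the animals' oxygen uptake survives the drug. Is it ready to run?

One blocker, one total rate: that makes me pause. Closing one route can drive another harder, which spoils any argument that treats the difference as the closed route's contribution. In resting anemones, either cyanide or the alternative oxidase inhibitor SHAM can raise uptake when given alone. Labs disagree about this, so anyone dividing respiration between pathways should check for it, and judge that oxidase by what SHAM removes under cyanide.

But I'm not dividing anything. If uptake halves, some survives. If it doubles, some survives. Stimulation can only act through something that still consumes oxygen in cyanide, which is the very thing I'm asking about, so it can't turn a no into a yes.

I'll run the plan as written, and report whether the cyanide chambers lose oxygen faster than their blanks.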